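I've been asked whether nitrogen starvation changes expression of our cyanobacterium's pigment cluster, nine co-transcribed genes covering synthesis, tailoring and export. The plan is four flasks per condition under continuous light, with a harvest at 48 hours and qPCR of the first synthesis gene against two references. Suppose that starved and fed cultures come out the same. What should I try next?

I'd be tempted to add flasks or starve for longer, but either way I'd still be asking one member of a group to speak for the rest. That works only if the members move together, and being transcribed together doesn't guarantee it. Internal promoters, early termination or unequal RNA decay might pull their levels apart, though I wouldn't know which.

My spokesman is the first synthesis gene. It could sit still while other synthesis genes fall and the exporter rises, and I'd write off a responsive cluster. Such splits can occur in nitrogen-starved cyanobacteria, although the evidence is too thin to say how often. More flasks would only sharpen my estimate for the same gene.

So a null would apply to that gene alone, and my next move is to assay the other eight from the leftover cDNA, with an amplicon inside each. Then I'll sample starved and fed flasks at the same hour daily, through starvation and refeeding, measuring pigment per cell alongside. I'll plot each gene separately, since an average could cancel opposing changes. I'll write "no effect" only if all nine confidence intervals exclude a meaningful change throughout.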